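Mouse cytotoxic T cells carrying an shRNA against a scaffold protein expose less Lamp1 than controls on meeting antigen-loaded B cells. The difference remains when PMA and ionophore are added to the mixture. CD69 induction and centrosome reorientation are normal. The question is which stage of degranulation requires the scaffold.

Write the measured signal as L = B + D + C: background, drug-evoked release, and additional target-evoked release. The drugs bypass TCR signalling, but C still requires integrins. When D is modest, failed adhesion or pulling therefore lowers L substantially, with CD69, polarisation and granule machinery intact.

Unstimulated wells give B, and drugs-only wells give B + D. Subtracting the latter from L isolates C. Reduced D suggests faulty secretion. Selectively reduced C suggests faulty contact, so test conjugation first. Laboratories disagree, so confirm that your controls show measurable D and C.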